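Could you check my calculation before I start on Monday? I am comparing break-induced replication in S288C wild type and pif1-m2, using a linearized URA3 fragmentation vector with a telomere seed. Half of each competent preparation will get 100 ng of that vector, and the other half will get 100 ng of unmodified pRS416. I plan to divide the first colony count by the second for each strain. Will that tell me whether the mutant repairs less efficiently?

Dividing by colonies from a circular plasmid is standard, and it breaks down when the circle carries a telomere seed, which can prevent transformation of pif1-m2. Your circle is unmodified pRS416, an ordinary CEN/ARS URA3 plasmid with no seed, so that problem does not apply. Go ahead as planned. Correct both counts for the fraction plated, divide linear-vector colonies by pRS416 colonies, and compare mutant with wild type over at least three independent experiments. A consistently lower ratio in the mutant indicates less efficient repair.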